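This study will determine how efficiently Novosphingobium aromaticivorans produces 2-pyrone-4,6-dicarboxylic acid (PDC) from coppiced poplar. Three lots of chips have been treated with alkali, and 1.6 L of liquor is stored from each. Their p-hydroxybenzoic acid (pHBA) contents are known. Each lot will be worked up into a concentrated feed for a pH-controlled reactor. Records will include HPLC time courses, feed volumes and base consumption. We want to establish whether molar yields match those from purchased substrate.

Yield data of this kind arise from cells responding to both the substrate and everything added to neutralize the feed. An oil obtained at pH 2 apparently contains additional acids and can require roughly four times the ammonia that its pHBA alone would. Yield can then fall by more than half despite the extra aromatics, and the wood would be blamed for a fault of the workup. We therefore specify preparation and acceptance in advance.

Each lot will be adjusted to pH 5.5, and an 800 mL portion extracted twice with matching volumes of ethyl acetate. Recovery will be measured, since it is uncertain for material not previously heated at pH 2 (121 °C, one hour). The solvent will be washed with approximately twenty 200 mL volumes of plain water and replenished to remain at 500 mL or more. Assays of successive washes will determine the endpoint. Pooled washes will be rotary evaporated to about 75 mM pHBA, neutralized with ammonium hydroxide to avoid the more inhibitory sodium, and diluted into medium at about 45 mM pHBA and 50 mM glucose.

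The primary measure of feed quality will be R = [ammonium]/[pHBA], in molar units. Lots well above the pure-compound value of 1 will be repurified or diluted.

Projected final ammonium will equal R × [pHBA] plus the net contribution of pH control, taken as 0.6 per pHBA until our base logs supply a value. It must fall below roughly 100 mM. Stepwise feeding will hold reactor pHBA under 20 mM to avoid incomplete conversion.

Yield will be calculated as moles of PDC formed per mole of pHBA supplied and reported beside R and a matched pure-substrate control. Values near 1 will count as success, and buildup of pHBA or protocatechuate as stress.

The procedure has little replication, so agreement among lots will be checked. We will not attribute inhibition solely to ammonium or extend conclusions to feeds above about 50 mM, grass liquors or other organisms.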